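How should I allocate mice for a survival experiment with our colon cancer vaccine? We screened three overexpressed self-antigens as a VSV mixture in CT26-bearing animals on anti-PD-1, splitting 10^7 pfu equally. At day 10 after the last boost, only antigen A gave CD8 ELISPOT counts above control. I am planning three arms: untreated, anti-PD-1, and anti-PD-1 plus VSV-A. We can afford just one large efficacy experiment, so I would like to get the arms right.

Your arms assume that B and C are not immunogenic, which you have not yet established. Responses to VSV-encoded self-antigens can increase from day 10 to day 30, even though antiviral kinetics would suggest a decline. At a third of the full dose, a good antigen can read as background early. Run a small late screen before committing your budget.

1. Give A, B, and C separately at 10^7 pfu with anti-PD-1. Make your selection about 30 days after the last boost. Use an accompanying day 10 cohort only to see the direction of change.
2. On each date, also harvest mice given anti-PD-1 alone and mice given anti-PD-1 with an equal dose of irrelevant-antigen vector.
3. Consult your CT26 survival curves and begin treatment early enough for controls to reach the harvest. Allocate dates in advance and report every death, because a survivors-only average can exaggerate the rise.
4. Assay purified CD8 cells for IFNγ against CT26, unrelated tumor cells, each candidate's peptides, and a VSV peptide. Use the same density on both dates, adding a more dilute set at day 30.
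5. Convert counts to net spots per million with (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Advance antigens whose specific responses beat the time-matched vector group. Look again later at any that are marginal but increasing.

The delay is not established for every antigen or model, and day 30 may not be the peak. Your paired cohorts will show whether it occurs in CT26.

Then build the survival arms around whichever antigens pass. Keep blockade alone, and add irrelevant vector plus blockade, since vector lacking tumor antigen can erase the antibody's benefit. An immunogenic antigen may merely preserve that benefit, so size the experiment for the comparison with anti-PD-1 alone.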